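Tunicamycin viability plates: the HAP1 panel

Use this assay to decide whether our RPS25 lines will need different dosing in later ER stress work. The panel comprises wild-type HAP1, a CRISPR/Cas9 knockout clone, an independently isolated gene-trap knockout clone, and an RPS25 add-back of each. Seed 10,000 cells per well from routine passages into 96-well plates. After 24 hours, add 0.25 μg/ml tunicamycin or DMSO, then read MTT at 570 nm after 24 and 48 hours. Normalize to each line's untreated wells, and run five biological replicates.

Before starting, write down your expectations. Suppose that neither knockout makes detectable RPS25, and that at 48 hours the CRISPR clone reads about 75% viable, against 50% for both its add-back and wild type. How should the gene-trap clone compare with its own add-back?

It helps to start with what MTT measures, which is the well's total reducing activity: roughly cell number multiplied by activity per cell. Normalizing to each line's untreated wells removes fixed differences in seeding and metabolism, but it leaves differences in growth rate. A slow-growing knockout could therefore look resistant without being protected, because its untreated wells pull ahead less.

How much slowing would that take? A reading of 50% corresponds to one lost doubling, and 75% to about 0.4. If tunicamycin simply cut growth by the same proportion in every line, the knockout would have to grow at roughly 40% of the wild-type rate. Losing RPS25 may slow growth, but a defect that severe would be obvious in passaging and in your untreated 24- and 48-hour readings. Modest slowing could contribute, and it should push both knockouts in the same direction.

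The other concern is that the CRISPR clone owes its resistance to an off-target edit or a fixed adaptation that the gene-trap clone lacks. In that case, its add-back should have stayed near 75%. Instead it returns fully to wild type, tying the difference to the reversible absence of RPS25. Gene traps can be leaky, but yours makes no detectable protein, so you have little reason to expect a weaker loss of function.

I would write down that the gene-trap clone will read higher than its own add-back at 48 hours, at roughly 75% against 50%, assuming comparable restoration of RPS25. The exact gap may vary between clones and will probably be smaller at 24 hours. That result would justify a dose titration for the knockouts. Include an ER stress marker such as XBP1 splicing before changing the dose, since equal MTT readings need not mean equal stress.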